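A hasty reader blames the scanner when indocyanine green, imaged photoacoustically in narrow PTFE tubing, peaks at too long a wavelength. Yet the image is a ring: the dye probably clings to the wall and aggregates. Any holder may collect molecules, which then contribute a signal unlike that of the intended sample.

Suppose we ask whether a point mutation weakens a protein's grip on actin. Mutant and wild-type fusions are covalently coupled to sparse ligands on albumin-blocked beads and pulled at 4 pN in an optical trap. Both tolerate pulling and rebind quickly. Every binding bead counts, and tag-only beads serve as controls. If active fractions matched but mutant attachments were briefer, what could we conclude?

Here too a solid is trusted to hold material only as intended, although many weak contacts can retain it another way. The blocked bead corresponds to the tubing, and adsorbed fusion to the dye on its wall. Such beads can bind once and never again, probably because load strips the molecule from the blocking layer. If the mutant adsorbs more readily, failing anchors could pad its active fraction and pass for weak actin bonds. Tag-only beads, lacking the actin-binding part, cannot reveal this.

Before crediting the mutation, incubate each full fusion with blocked beads lacking only the ligand, then wash and assay them identically. Call a bead active only after at least two separate loaded events, and improve washing or raise that cutoff if the mock beads pass. Keep single-event beads in the total tested, but compare lifetimes only from beads that bind repeatedly and always release in one step.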